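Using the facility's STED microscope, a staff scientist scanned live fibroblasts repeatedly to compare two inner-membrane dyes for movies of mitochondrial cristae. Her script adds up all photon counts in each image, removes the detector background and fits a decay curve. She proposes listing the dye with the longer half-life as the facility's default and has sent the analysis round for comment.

Those totals are built from every photon detected, whichever organelle emitted it. Repeated STED scanning can harm mitochondria and let dye pass into the endoplasmic reticulum, where it continues adding counts. A long half-life could therefore conceal rapidly dimming cristae.

Have the script redraw a mitochondrial mask for each scan, with an updated threshold, and check by eye that no reticulum is included. Plot mean masked counts, minus background and normalized to the starting value, next to the normalized totals. Let the masked curve decide the default, and assess misplaced fluorescence and mitochondrial thickening individually.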